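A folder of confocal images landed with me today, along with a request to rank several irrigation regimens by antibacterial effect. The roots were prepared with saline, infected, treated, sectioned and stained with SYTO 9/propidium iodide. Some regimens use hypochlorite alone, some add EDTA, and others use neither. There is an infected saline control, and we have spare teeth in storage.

Normally one would rank by red/(red + green) against saline, but that could hand first place to whichever regimen erodes dentin most. Hypochlorite-exposed matrix can fluoresce red by taking up stain, more so after EDTA, and the signal tapers with depth like a real antibacterial effect. Saline leaves no such damage to compare against.

My first job is therefore at the bench. I'll prepare the spare teeth without hypochlorite, leave them uninfected, and run a set through every regimen, keeping some untreated. Acquisition settings, depths and root levels must match the existing images. Not everyone reports this artifact, and there is no published factor I can simply apply.

With those references, I'll work out high-magnification criteria that keep cells within tubules and discard diffuse or ring-shaped staining. The criteria pass only if the uninfected teeth show next to no killing. Then I can compare regimens level by level on dead-zone area, excluding the lumen, and on how often green cells persist within it, labeling both exploratory. If the criteria fail, I'll say the images are confounded and request colony counts for the ranking.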